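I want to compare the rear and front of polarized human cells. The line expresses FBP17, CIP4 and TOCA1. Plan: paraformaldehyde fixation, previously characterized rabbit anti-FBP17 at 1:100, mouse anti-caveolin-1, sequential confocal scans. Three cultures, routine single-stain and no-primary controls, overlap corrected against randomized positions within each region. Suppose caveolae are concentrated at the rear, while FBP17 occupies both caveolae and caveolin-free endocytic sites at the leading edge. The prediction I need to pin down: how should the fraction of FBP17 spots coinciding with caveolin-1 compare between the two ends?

Let's write the fraction first: FBP17 spots coinciding with caveolin-1, divided by all FBP17 spots in that region. At the rear, we have many caveolae to feed the numerator. At the front, we have fewer, while caveolin-free endocytic sites add only to the denominator.

What else differs between the ends? The rear is thicker and more crowded with caveolin-1, so accidental overlap is greater there and would not cancel in a raw comparison. Randomizing within each region gives each end its own baseline, which deals with this. We would lose the comparison only if rear caveolin-1 became so nearly continuous that almost any position scored as a hit. We can see that directly in the randomized value, and enrichment alone doesn't imply it. Dividing observed minus random overlap by one minus random overlap also allows for the smaller headroom at the rear.

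Now we ask whether the antibody also sees the related proteins CIP4 and TOCA1. Our staining controls wouldn't reveal that, and it needn't cancel, since those proteins can favour the leading edge. However, the antibody has been characterized, and the mere presence of relatives is no evidence that it binds them. Extra caveolin-free spots at the front would also exaggerate the predicted difference. To reverse it, we would need abundant false spots off caveolae at the rear or on the scarce caveolae at the front, and nothing suggests either. An FBP17 knockdown would be useful if the exact percentages matter and the earlier characterization omitted these relatives.

So we expect the fraction of FBP17 spots coinciding with caveolin-1 to be higher at the rear and lower at the front, including after correction. The rear should sit clearly above its random baseline, while the front should lie closer to its own, even if FBP17 is bright there. The size of the gap depends on how FBP17 divides between the two kinds of site.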